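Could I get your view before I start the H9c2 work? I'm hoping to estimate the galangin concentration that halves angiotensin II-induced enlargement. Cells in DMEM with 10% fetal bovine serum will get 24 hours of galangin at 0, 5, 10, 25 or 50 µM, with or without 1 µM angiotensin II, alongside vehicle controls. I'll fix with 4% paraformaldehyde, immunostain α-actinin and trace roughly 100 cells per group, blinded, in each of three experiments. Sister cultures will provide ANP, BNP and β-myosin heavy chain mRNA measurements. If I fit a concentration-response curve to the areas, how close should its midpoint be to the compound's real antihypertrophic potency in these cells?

The midpoint is only useful if smaller cells mean less hypertrophy, so my first thought is whether the upper doses could simply make them sick. Injured cells shrink and can lose marker expression, which would deepen the curve and make galangin look more protective than it is. For that to move the midpoint much, there would have to be substantial injury within 24 hours at the concentrations defining the curve.

That seems fairly unlikely here. Flavonols can slow growth at tens of micromolar, but galangin binds albumin, so 10% serum will hold the free concentration below what you add. Any trouble would most likely be confined to 50 µM. More importantly, you already have every dose without angiotensin II. General toxicity should shrink or detach those cells too, and you'd see it in the same images you're tracing. If they keep their usual area and density while the angiotensin-treated cells come back towards that size, poisoning is a poor explanation. Falling ANP, BNP and β-myosin heavy chain induction, with steady basal expression, would support that reading.

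For the fit, I'd take the angiotensin-induced increase in area over the matching galangin-only group at each dose, and express it as a percentage of the increase with vehicle. Use the three experiment means as your replicates, since the 100 cells mainly sharpen each mean. With four non-zero doses, constrain the curve to run from 100% to zero, and report a bound if the data never cross 50%.

So I'd go ahead. Given clear enlargement and a halfway point within 5–50 µM, the midpoint should be a fair estimate of galangin's antihypertrophic potency in these cells, good to roughly a factor of two or three. Quote it as the nominal IC50 at 24 hours in 10% serum.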